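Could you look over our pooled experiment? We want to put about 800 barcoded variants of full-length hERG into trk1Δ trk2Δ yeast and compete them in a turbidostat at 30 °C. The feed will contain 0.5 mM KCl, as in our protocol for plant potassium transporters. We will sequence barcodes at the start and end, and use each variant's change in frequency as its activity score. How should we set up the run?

The 0.5 mM feed is what stands out. It suits an efficient uptake protein, but unmutated hERG does not support growth below 2 mM, although it does at 5 and 10 mM. With working channels unable to grow, barcode frequencies would not report activity.

Those figures rest on one strain, and labs' results differ. They apply to codon-optimised, C-terminally tagged hERG on a high-copy vector in room-temperature liquid culture, so find your own value at 30 °C before committing the library.

1. Grow unmutated hERG and empty vector separately with 100 mM KCl. Wash thoroughly in pure water so that residual potassium cannot feed them.
2. Start replicates at OD450 0.05 in your inducing feed medium, buffered to pH 6.0, with 0, 0.1, 1, 2, 5, 10, 15, 20, 25, 30, 35 and 100 mM KCl. Record growth for four to five days.
3. Confirm roughly equal rates at 100 mM. This checks health and says nothing about rescue.
4. Find the largest repeatable rate advantage for hERG where empty vector remains flat. Go higher if neither grows and lower if both do. Neither 5 nor 10 mM is a proven optimum.
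5. At that concentration, test a nonconducting mutant that is made and delivered to the surface about as well as normal hERG. It must fail, since an overexpressed membrane protein might let potassium in by other routes.
6. Repeat the titration with barcoded controls in the turbidostat, because the range is not established for continuous mixed culture. Include alleles of known function before trusting distinctions between variants.

Don't validate the feed with yeast that has intact transporters, which grows even on contaminating potassium.

If unmutated hERG reproducibly outgrows both negative controls in the vessel, run the library at that concentration and score against all three. Otherwise, check expression and switch to another functional assay.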